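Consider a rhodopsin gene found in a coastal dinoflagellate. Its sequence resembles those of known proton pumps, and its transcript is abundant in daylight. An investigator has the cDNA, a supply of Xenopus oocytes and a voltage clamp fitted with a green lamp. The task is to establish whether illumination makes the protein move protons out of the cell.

The usual first choice is to attach eYFP directly to the C terminus. However, this can extinguish a working pump's current, and so can a small epitope. Before accepting a negative, compare two further constructs in the same oocyte batch. One is untagged. The other also addresses poor delivery, carrying an N-terminal leader (rat gastric H+/K+-ATPase β-subunit residues 1–105) and the Kir2.1 Golgi trafficking signal between rhodopsin and eYFP. This remedy derives from essentially one protein, so if both remain silent, examine untagged protein by an independent method.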